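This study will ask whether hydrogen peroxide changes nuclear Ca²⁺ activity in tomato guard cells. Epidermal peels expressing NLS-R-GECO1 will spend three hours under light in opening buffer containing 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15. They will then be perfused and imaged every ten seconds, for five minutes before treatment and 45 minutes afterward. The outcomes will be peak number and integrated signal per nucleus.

Opening buffer will not be assumed to give a resting baseline, because its trace calcium can drive fluctuations in Arabidopsis nuclei, adding peaks and inflating F₀. Since this is unconfirmed in tomato, we will first compare full-length vehicle recordings with and without CaCl₂.

If omission leaves nuclei quiet but responsive, CaCl₂ will be used for opening and left out during baseline and treatment. Signals will be expressed as (F − F₀)/F₀, with F₀ averaged over the 30 baseline frames. Should peroxide require external calcium, its control will be calcium restoration alone.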